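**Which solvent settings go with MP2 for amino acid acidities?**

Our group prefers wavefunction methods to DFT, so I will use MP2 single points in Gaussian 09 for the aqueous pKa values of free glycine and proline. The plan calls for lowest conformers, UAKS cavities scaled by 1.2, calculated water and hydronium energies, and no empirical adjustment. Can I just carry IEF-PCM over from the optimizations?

Change it for the single points. IEF-PCM's average overshoot here, roughly two pKa units, occurs with wavefunction methods as well as functionals. D-PCM cuts root-mean-square error by about 0.5–1 unit, provided you explicitly compensate for charge escaping the cavity.

Request `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and supply the essential `ICOMP=4` alongside `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Stay with `6-311++G**`, since `6-311++G(2df,2pd)` usually worsens agreement. Errors of around two units will remain. Treat acid, base, water and hydronium identically, then convert the free energy of proton transfer to water using pKa = ΔG/(RT ln 10) − 1.74.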